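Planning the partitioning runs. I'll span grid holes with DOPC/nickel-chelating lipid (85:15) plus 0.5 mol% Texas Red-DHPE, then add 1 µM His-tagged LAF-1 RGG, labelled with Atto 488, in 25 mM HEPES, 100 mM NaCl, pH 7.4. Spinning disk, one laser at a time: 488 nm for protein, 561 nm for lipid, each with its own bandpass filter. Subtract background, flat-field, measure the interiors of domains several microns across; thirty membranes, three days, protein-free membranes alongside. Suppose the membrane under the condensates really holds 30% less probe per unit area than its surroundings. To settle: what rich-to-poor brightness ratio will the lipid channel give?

A Texas Red-DHPE molecule diffuses across a domain several microns wide in seconds, so during the wait it samples both regions repeatedly. Brief exposures leave that steady distribution intact, and any bleached molecules mix between the regions. The question is whether it emits equally well in each.

Under a condensate it meets many Atto 488 molecules. During the 488 nm exposure it can accept their energy, but that excitation disappears within nanoseconds. During the 561 nm exposure, Atto 488 is essentially unexcited, so it supplies neither transferred energy nor appreciable bleed-through. Transfer in the other direction is negligible because Atto 488 barely absorbs where Texas Red emits. Erasing or doubling the contrast would require a brightness change of tens of percent, far beyond what these routes can supply.

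The probe also meets nickel, a short-range quencher that the protein could concentrate. However, at 15 mol% nickel lipid is already abundant in both regions and greatly outnumbers bound protein. Quenching common to both regions cancels, and modest enrichment should shift the ratio only slightly downward.

Brightness should therefore follow probe density. The lipid channel should give a protein-rich to protein-poor ratio of about 0.70, with condensates appearing roughly 30% dimmer than their surroundings.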